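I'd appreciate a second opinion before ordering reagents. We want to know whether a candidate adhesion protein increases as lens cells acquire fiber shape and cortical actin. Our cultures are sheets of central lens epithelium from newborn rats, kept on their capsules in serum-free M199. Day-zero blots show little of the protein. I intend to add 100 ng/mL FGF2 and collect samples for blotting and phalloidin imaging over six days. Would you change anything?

Keep the 100 ng/mL and run the time course as planned. Excess FGF2 becomes a problem when the aim is to preserve fibers already present in an intact lens. Whole mouse lenses need only around 1 ng/mL for a day, and higher concentrations alter their basal protrusions and packing. Your sheets contain epithelium that has yet to differentiate, and a maintenance dose would not make it form fibers.

Assign one sheet from each pup to FGF2 and the other to carrier. Hold both at 37°C in 5% CO₂, replacing their respective media every other day. Harvest on days two, four and six, pooling sheets within each condition if you need more protein.

Blot for your candidate alongside β-crystallin, and normalize to total protein. Fix parallel sheets for phalloidin and nuclear staining. Confirm that treated cells lengthen and accumulate β-crystallin, then compare your candidate with the carrier control from the same day. If neither sign of differentiation appears, check the activity of your FGF2 stock before interpreting the blot.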